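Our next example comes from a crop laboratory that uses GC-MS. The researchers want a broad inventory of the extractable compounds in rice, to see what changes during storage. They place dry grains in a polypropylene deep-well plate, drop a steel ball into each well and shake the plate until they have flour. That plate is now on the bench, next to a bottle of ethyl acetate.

Move each flour into a clean, tared glass vial before any solvent touches it. Filling the wells would be quicker, but steel balls scratch even an excellent plate, and ethyl acetate extracts contaminants from the damaged plastic. Those peaks can bury rice compounds, and deleting blank peaks will not uncover them. So leave the balls and clinging flour behind, weigh what you moved, and divide each peak area by that mass. Evidence on the size of the benefit is thin, so compare blanks extracted in milled wells with mock-transfer blanks.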